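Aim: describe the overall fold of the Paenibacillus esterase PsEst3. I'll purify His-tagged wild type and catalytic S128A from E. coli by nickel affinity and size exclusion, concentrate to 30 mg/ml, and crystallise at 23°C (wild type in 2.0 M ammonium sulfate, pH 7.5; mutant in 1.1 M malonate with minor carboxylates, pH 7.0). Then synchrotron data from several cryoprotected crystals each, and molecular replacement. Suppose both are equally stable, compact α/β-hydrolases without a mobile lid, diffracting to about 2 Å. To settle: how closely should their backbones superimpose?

I'll start with what the mutation removes, which is a single oxygen atom. The catalytic serine of an α/β-hydrolase sits on the nucleophile elbow, a tight turn held by backbone hydrogen bonds and the surrounding packing. Alanine can adopt the same geometry. Losing the hydrogen bond to the catalytic histidine might shift that side chain or a water molecule, but with equal stability I see no reason for the fold to change.

I do wonder about the precipitants. At molar concentrations, sulfate or malonate could occupy the active site even with weak affinity, and a carboxylate could sit near the oxyanion hole. Could that leave me with two different bound conformations? To alter the overall fold, binding would have to move whole helices or a domain by an ångström or more. A compact enzyme without a mobile lid offers no obvious hinge for that, so I'd expect only side-chain rotations and small loop adjustments. I'd inspect the difference density before calling either site empty.

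The two conditions might also give different crystal packing. Contacts can displace a surface loop or terminus, but the effect is diluted across the chain. For illustration, five residues out of 250 moving by 2 Å would raise an RMSD of 0.3 Å to only about 0.4 Å. That would make me cautious about attributing a local difference to S128A, without affecting my description of the fold.

I expect the backbones to be nearly identical, with a Cα RMSD of roughly 0.2 to 0.5 Å over the ordered residues, not far above coordinate error at 2 Å resolution. The central sheet and nucleophile elbow should match especially closely, with the largest deviations at the termini and exposed loops. Either structure should describe the overall fold well, and I'd go ahead as planned.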